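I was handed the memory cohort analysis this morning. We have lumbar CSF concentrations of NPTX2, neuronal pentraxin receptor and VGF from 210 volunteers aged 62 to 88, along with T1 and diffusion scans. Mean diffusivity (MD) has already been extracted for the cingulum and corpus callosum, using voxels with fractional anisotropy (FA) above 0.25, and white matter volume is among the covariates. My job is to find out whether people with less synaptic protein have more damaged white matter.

I could get that pattern from ventricle size alone: bigger ventricles may dilute proteins while raising MD through fluid in white matter voxels. Neither our FA cutoff nor white matter volume excludes this.

So I'll regress ventricular volume on intracranial volume and save the standardized residual, V. For every protein and tract, I'll fit the same people with and without V, reporting both slopes with confidence intervals. A stable slope is independent of ventricular size. One that shrinks substantially is inseparable from enlargement, though I can't call it artifact, since enlargement also reflects neurodegeneration.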